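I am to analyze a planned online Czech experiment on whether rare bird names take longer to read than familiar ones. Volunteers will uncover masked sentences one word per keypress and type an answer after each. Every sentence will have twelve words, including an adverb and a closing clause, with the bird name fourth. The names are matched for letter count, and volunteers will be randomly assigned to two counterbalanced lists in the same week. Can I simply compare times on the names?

Each reading time is the interval between the keypress that uncovers a word and the one that moves on. It reflects both that word's difficulty and the reader's general pace, so I should ask whether anything besides the bird name could shift the pace between conditions.

Sentence length comes to mind. In online Czech word-by-word reading with typed answers, groups given lengthened sentences spend roughly a quarter less time on the unchanged words than groups given short ones. That would matter if my familiar names came from a short-sentence group.

But both of my conditions have twelve words, with the name in fourth place, and they belong to one randomized experiment. Whatever pace these sentences encourage applies to both, and recruitment and software are shared too. There is nothing to correct and no reason for a length pilot.

I will code familiar as −0.5 and rare as +0.5, fit log(reading time) ~ rarity + (1 | participant) + (1 | item) with supported random slopes, and report the rarity coefficient b as a percentage, 100 × (exp(b) − 1).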